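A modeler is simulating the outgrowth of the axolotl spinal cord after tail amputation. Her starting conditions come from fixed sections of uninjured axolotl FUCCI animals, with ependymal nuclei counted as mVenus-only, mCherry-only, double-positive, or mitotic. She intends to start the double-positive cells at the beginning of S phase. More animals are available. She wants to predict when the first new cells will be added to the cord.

Her prediction depends on where those cells really are, which we can work out from how the colors arise.

The Cdt1 probe, carrying mVenus, is present in G0/G1 and is destroyed as replication starts. The Geminin probe, carrying mCherry, builds up from about then until mitosis. Their handover produces one overlap at G1/S. However, mVenus returns before division, possibly because its degradation stops when replication ends. This produces a second overlap from G2/M through mitosis.

Set aside mitoses by their condensed chromatin. Assign mVenus-only nuclei to G0/G1 and mCherry-only nuclei to S/G2, leaving colorless ones unassigned. The remaining double-positive fraction of all nuclei is

D = a + b,

where a is the G1/S fraction and b is the G2/M fraction. Color gives one equation with two unknowns. Her plan assumes b = 0, which would make any cell about to divide wait through an extra S phase and G2.

Replication history supplies the second equation. Give fresh animals EdU for a time T, ending at fixation. A G2/M cell is labeled only if it was still replicating during that time, so T should exceed G2 plus M, about 9 hours here. A G1/S cell has not detectably replicated, so it stays unlabeled provided T is too short for labeled daughters to reach G1/S.

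Within those bounds, if u is the EdU-negative share of double-positive nuclei,

a = D × u, and b = D × (1 − u).

Verify the bounds in the sections. Mitoses and most mCherry-only nuclei should be labeled, and mVenus-only nuclei essentially unlabeled. Unlabeled mitoses call for a larger T, while many labeled mVenus-only nuclei call for a smaller one.

She should start fraction a at S entry and fraction b just before division. Evidence across labs is mixed, so she should also confirm the second overlap by following live cells through a whole cycle.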